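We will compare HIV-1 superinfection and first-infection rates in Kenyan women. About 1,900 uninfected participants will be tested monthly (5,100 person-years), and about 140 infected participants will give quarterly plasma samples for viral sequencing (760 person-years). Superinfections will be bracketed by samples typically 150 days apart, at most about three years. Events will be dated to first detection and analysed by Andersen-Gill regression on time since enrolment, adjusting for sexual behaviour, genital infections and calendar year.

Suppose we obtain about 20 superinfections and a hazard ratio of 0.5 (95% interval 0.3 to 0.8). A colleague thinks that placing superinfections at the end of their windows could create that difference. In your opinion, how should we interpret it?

I'll start with what late dating can change. It leaves the number of superinfections alone, but credits each woman with some extra time at risk. With a typical window of 150 days, the average delay is about 75 days, so 20 events add roughly four person-years to 760. The crude rate stays at about 2.6 per 100 person-years. Even if every event were dated three years late, the excess would be 60 person-years, or 8%. To explain a halving, about 380 person-years would have to be spurious.

The regression makes me look a little further, because it compares women at the same time since enrolment, and moving an event changes its risk set and covariate values. For that to produce a twofold difference, background risk or the makeup of those sets would have to change sharply over a few months, which seems unlikely across years of follow-up. If background incidence declines with time, late dating would tend to set superinfections against a lower first-infection rate, weakening the apparent protection. A few long windows could nudge the estimate, but most events barely move.

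I also wonder about superinfections that sequencing never detects, since those would reduce the count itself. We would need to miss about half to erase the effect, although missing a fifth would bring the upper limit to about one. Transient or closely related strains could escape, so I would describe the outcome as detectable superinfection, but nothing given suggests losses as large as half.

I would therefore interpret the result as evidence that detectable superinfection occurs at about half the rate of first infection, with a reduction of roughly 20 to 70%. End-of-window dating cannot plausibly create that difference, and refitting with midpoint dates should give nearly the same ratio. The finding is consistent with partial protection from existing infection, without establishing an immune mechanism.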